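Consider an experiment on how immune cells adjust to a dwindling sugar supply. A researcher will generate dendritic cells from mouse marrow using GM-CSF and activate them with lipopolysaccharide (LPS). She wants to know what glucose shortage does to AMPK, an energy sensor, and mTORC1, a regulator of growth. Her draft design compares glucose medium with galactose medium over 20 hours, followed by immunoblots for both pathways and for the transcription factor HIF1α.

She should reduce glucose stepwise and put no other sugar in its place. The following questions explain why and how.

**1. Why would her draft give the wrong answer?**

In these LPS-activated mouse cells, falling glucose switches AMPK on and mTORC1 off. Galactose slows glycolysis but triggers neither switch, so both pathways would appear indifferent to glucose. Galactose also raises their ATP-linked respiration. That extra respiration might cover their energy needs, or sugar intermediates made from galactose might satisfy the upstream sensors. Under either explanation, she needs to leave galactose out to see the response.

**2. What should she do at the bench?**

First, she should activate the cells with 100 ng/ml LPS for 8 hours. Meanwhile, she should supplement glucose-free RPMI with 10% dialysed serum, 1× MEM vitamins and 1× selenium/insulin/transferrin. Dialysed serum matters because ordinary serum contains glucose.

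Next, she should add glucose to portions of this base, for example at 10, 5, 2.5, 1, 0.25 and 0 mM. A further 10 mM portion receives 20 nM rapamycin, an mTORC1 inhibitor. She should wash the cells, culture them in these media for 20 hours, and confirm that the deprived cultures are alive. Finally, she should blot phosphorylated S6K and S6 for mTORC1 activity, and phosphorylated acetyl-CoA carboxylase for AMPK activity.

**3. Which bands should decide her conclusion?**

Rising acetyl-CoA carboxylase phosphorylation shows AMPK activation. The mTORC1 threshold lies where S6K and S6 phosphorylation drops toward the rapamycin level, although this cannot distinguish sensing glucose from running short of fuel. HIF1α is no guide to mTORC1 here, since it fails to build up in low glucose and in galactose alike. She should base her conclusion on the three phosphoproteins across the glucose range, and choose 10 mM galactose when she wants slower glycolysis with mTORC1 still working.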